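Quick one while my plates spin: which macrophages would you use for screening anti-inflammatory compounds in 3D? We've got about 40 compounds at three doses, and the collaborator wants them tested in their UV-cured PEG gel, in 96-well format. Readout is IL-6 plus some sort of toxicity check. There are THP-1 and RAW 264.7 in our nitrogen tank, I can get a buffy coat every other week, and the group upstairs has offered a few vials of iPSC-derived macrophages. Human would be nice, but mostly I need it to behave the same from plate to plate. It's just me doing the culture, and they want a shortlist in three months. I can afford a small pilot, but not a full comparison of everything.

I'd use THP-1, which are human, consistent and easy to expand alone. RAW 264.7 keep dividing, donors vary, and a few iPSC vials won't stretch far.

1. Bank one batch. Encapsulate around 50,000 monocytes per gel, then differentiate with 200 nM PMA for 72 hours, wash twice and rest for 24. Predifferentiated THP-1 can survive photocuring poorly, though this varies between labs, so try both orders in a few pilot wells.
2. Pilot vehicle, 100 ng/mL LPS and LPS plus 1 µM dexamethasone on three separate days, aiming for Z′ near 0.5 or better. Check post-UV viability, differentiation by CD11b, and that spiked IL-6 escapes the gel.
3. Screen in triplicate (about six plates), adding compounds an hour before LPS. At 24 hours, measure supernatant IL-6, then resazurin in the same wells.
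4. Confirm your best five in macrophages from three buffy coats.

If IL-6 is weak in the pilot, prime with 20 ng/mL interferon gamma.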